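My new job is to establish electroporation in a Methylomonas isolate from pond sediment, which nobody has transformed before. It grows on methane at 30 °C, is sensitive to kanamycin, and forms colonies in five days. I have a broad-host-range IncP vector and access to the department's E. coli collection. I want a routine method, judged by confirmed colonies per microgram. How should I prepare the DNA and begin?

Whichever strain I choose to grow the vector will also methylate it in its own way, and the DNA will then enter a cell with unknown defences. Some bacteria destroy DNA that bears particular marks, and others destroy DNA that lacks them. Picking a host out of habit could leave me with blank plates and the false belief that this isolate can't be electroporated.

Relatives won't tell me the direction. In Methylotuvimicrobium alcaliphilum, plasmid from Dam⁺ Dcm⁺ E. coli works, while plasmid lacking Dcm marks, or both kinds, can yield nothing. Protection from cutting is a possible explanation, but unproven. Yet M. buryatense can reject DNA straight from Dam⁺ Dcm⁺ E. coli. For my isolate, I have only a reason to test.

I'll prepare the same vector from hosts with both marks, Dam only and neither, adding plasmid reisolated from the isolate if I can conjugate it in. I'll pulse equal amounts into one batch of cells, include a no-DNA control, repeat about three times and confirm colonies by PCR. If everything is poor, I'll look for resident plasmids, since the one in M. alcaliphilum seems to hinder IncP vectors even in matings. The Dam⁺ Dcm⁺ source, which is the right choice for that species, will become my routine only if this comparison supports it.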